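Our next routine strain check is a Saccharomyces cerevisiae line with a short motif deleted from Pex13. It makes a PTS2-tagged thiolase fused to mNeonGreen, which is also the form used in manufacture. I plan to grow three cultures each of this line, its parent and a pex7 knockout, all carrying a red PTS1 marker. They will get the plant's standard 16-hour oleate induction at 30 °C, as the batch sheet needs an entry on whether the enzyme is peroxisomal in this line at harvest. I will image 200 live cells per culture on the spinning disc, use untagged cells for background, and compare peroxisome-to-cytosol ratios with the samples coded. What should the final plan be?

Oleate could hide an import defect. It induces the PTS2 co-receptor Pex18 along with peroxisome proliferation, and sixteen hours gives a slow importer time to catch up, so a line that is impaired on glucose might look normal. That would matter if I were asking what the Pex13 motif does. The batch sheet only asks where the enzyme is at harvest under plant conditions, so any compensation is part of the correct answer. The same goes for mNeonGreen possibly altering import, since the fusion is the manufactured protein.

The deletion might also disturb peroxisomes more generally, leaving me with poor red puncta from which to define them. I would see that directly as cytosolic PTS1 marker, and would not mistake it for a selective thiolase defect. The pex7 knockout should keep its red puncta while leaving the green signal cytosolic, giving me a reference for failed import. It will grow poorly on oleate and may express a different amount of fusion, but a within-cell ratio should tolerate that reasonably well. Untagged cells cover the autofluorescence that could otherwise inflate a dim cytosolic signal.

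Thiolase stuck on the outside of peroxisomes would look imported at this resolution. I cannot strictly exclude that, but I would expect a docking or translocation fault to leave much of an abundant enzyme in the cytosol, lowering the ratio against the parent. It seems too remote a risk to justify protease protection in a routine localisation check.

I will run the plan unchanged, with the standard induction, coded samples and 200 cells from each of three cultures per strain, treating cultures as the replicates. The entry will state whether the fusion is peroxisomal at harvest after 16 hours in oleate, with the parent and pex7 ratios alongside.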